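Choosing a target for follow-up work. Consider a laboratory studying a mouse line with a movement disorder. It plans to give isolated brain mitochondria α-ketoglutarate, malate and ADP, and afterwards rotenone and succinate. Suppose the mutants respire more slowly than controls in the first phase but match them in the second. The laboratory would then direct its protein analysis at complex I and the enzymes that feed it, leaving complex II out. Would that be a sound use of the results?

The telling detail is that α-ketoglutarate is still present during the succinate phase. Compared with a glutamate start, it reduces this rate in mouse brain mitochondria by around 40%, sometimes more, even after rotenone. A deficit of about one fifth can go unseen, so the supposed match would not clear complex II.

Two explanations are in contention, with neither clearly ahead. Transamination may leave more oxaloacetate, an established inhibitor of succinate dehydrogenase, or α-ketoglutarate may hinder succinate uptake by competing for transport. The practical choice does not wait on that question, because substituting glutamate raises the rate.

The laboratory should start separate aliquots from both genotypes with 10 mM glutamate and 2 mM malate, omit α-ketoglutarate, and add ADP, succinate and rotenone. It should then compare absolute plateaus along with respiratory control ratios. Multiplying the original values by a constant would merely preserve their apparent equality.

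The first-phase result would remain a valid measure of α-ketoglutarate oxidation. Complex II, however, should stay on the follow-up list unless the genotypes also match after glutamate.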